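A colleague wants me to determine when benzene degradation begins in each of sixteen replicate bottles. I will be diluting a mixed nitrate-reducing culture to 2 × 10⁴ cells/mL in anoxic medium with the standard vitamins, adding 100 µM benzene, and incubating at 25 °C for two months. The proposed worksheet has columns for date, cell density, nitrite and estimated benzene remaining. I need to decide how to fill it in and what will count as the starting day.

If I count the first nitrite rise as the start, I may date the wrong process. In the one enrichment where this pattern is known, cells multiply and nitrite climbs to around 0.5 mM with no benzene used. Degradation arrives with a slowing of nitrite production. Converting the early nitrite would show up to half my benzene gone in an untouched bottle.

The last column therefore has to hold benzene measured by gas chromatography. I will also add a nitrate column and three inoculated bottles without benzene. If those make nitrite just as quickly, the rise is background.

For each bottle, I will plot nitrite against nitrate consumed and look for the bend after the one-for-one stretch, then check that benzene falls there. I cannot assume that my bend will come at 0.5 mM. Nor can I let one bottle stand for the others, since replicates can start weeks apart.

I will record onset as the interval between the last unchanged benzene reading and the first reading of a sustained decline.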